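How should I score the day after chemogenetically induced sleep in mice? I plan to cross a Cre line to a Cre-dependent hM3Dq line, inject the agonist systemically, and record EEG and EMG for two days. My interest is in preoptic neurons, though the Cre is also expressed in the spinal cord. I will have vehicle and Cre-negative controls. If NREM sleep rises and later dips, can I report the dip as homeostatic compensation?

First check whether the rise and the dip need the same cells. Your agonist will reach receptor-bearing cells outside the preoptic area, and neither control distinguishes their effects from those of your target.

The reason to ask comes from Drosophila. With at least one driver, males in constant darkness sleep more during activation and less afterward, but suppressing nerve cord expression with tsh-Gal80 removes only the later drop. That doesn't tell us what mice do, though the same logic is worth trying.

Add a cohort in which hM3Dq is confined to the preoptic area, for example by local injection of a Cre-dependent viral vector, and verify its distribution histologically. Run both cohorts with their own controls. Compare baseline-corrected sleep directly between them, treating induction and recovery as separate outcomes.

Interpret the dip only if induced sleep is similar in amount and depth. If it persists, homeostasis stays a possibility. If it shrinks, follow up the excluded cells and don't cite the original dip as preoptic control of homeostasis.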